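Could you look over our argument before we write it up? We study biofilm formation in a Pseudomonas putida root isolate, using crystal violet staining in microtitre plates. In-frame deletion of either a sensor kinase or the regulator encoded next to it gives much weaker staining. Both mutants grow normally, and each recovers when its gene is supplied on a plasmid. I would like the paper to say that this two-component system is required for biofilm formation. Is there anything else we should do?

Make a strain lacking both genes, and let it decide that sentence. So far you have shown that losing either gene impairs biofilm formation.

Each mutant still contains half the system. A kinase without its regulator may phosphorylate other regulators, while a regulator without its kinase may pick up phosphate elsewhere and stay active. Both could reduce biofilm even if cells manage perfectly well with neither protein. Your plasmids restore function and partnership at once, so rescue fits both explanations, as do normal growth and in-frame construction.

1. Build an unmarked, in-frame double deletion, and check that none of your deletions leaves a functional domain. Since the genes are adjacent, reuse the outer flanks with compatible junction primers.

2. Supply both genes to the double and the missing gene to each single, at near-native expression. Put empty vector into the wild type and all three mutants.

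3. Stain all seven strains together, using independent cultures. Compare the double directly with the wild type and each single. Decide beforehand what loss would matter, and call the double normal only if its confidence interval excludes that loss. A nonsignificant test is insufficient.

4. If the double is defective and both genes rescue it, write that normal biofilm formation requires the system. If it is normal, the system is dispensable in this assay, although redundancy or a role on roots remains possible.

5. If only the singles are defective, return each gene alone to the double. Renewed weak staining implicates the lone protein, and a phosphorylation-site variant tests whether phosphotransfer is involved. Measure transcripts of the remaining partner and neighbouring genes to catch overexpression or construction artefacts.

6. If you add RNA-seq, take the candidate regulon from the double versus wild-type comparison, treating changes unique to the singles as possible side effects.

Evidence for this reversal is thin, and cross-talk is an unproven explanation for it. Your double will show whether it applies here.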